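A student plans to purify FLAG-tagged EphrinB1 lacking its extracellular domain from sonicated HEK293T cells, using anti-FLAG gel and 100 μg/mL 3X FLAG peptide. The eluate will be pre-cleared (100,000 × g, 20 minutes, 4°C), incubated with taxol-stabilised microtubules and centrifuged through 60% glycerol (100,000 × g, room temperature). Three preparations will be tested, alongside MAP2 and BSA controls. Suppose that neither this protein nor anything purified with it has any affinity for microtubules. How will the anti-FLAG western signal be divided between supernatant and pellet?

Let's follow one EphrinB1 molecule through the day. It has lost its extracellular domain but presumably keeps its transmembrane helix, so after sonication we find it in a membrane fragment, or in a micelle if detergent is present. It is captured on the gel and released by peptide, perhaps still carrying lipid or clinging to its neighbours. Could it pellet just because of that baggage? If so, it will mostly do it in the pre-clear, through thin buffer. That costs us yield, but those molecules never meet the microtubules.

A survivor then warms to room temperature and waits, and we might worry that it aggregates now. To mislead us, a substantial fraction must grow large enough to cross 60% glycerol, which is roughly ten times as viscous as water and dense enough to hold back lipid-rich vesicles. That is unlikely for a dilute, freshly cleared protein during a short incubation. As the microtubules sink, the cushion also strips away the liquid around them, leaving our molecule behind.

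We therefore expect nearly all the anti-FLAG signal in the supernatant in all three preparations, with at most a faint trace in the pellet. BSA should stay up with it, while MAP2 pellets with the tubulin.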